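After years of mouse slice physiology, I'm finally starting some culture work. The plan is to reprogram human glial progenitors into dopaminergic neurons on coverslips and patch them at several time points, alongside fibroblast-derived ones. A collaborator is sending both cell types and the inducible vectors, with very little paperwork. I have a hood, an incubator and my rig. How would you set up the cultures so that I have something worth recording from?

I'd prioritize attachment, since human neurons often peel off before they mature. First, get the vector maps, titers, media recipes and donor consent details, plus biosafety approval (usually BSL-2 for human cells and lentivirus, including your rig). Check whether rtTA is supplied separately, test for mycoplasma and freeze stocks.

Assuming Tet-On lentivirus:

- Coat acid-washed coverslips with polyornithine, then laminin and fibronectin (5 µg/mL each).
- Seed roughly 50,000 progenitors or 20,000 fibroblasts per well in 24-well plates.
- Pilot an MOI of 1 to 2 per vector for progenitors and 5 for fibroblasts, including a synapsin-GFP reporter.
- Induce with 2 µg/mL doxycycline, then move to conversion medium on day 3 with doxycycline, GDNF, NT-3 and db-cAMP. Change half every two to three days.
- Give progenitors Neurobasal with B27, omitting CHIR99021, SMAD inhibitors and valproate, since the standard NDiff227 cocktail medium can leave very few TH-positive. Adult fibroblasts benefit from the small molecules, so use 1:1 DMEM/F12:Neurobasal with N2, CHIR99021, SB431542, LDN193189 and Noggin. Lines may differ, so check TH at day 14 against your collaborator's recipe.
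- Withdraw doxycycline after about three weeks in a subset, and adopt BrainPhys for maturation.

Patch around weeks 4, 8 and 12, plating double the coverslips you need and keeping uninduced controls. Expect small, fragile cells with gigaohm input resistances and single spikes early on, with fibroblast-derived neurons often lagging. Use 5 to 7 MΩ pipettes, 2 to 5 pA steps and a bath matched to the medium's osmolarity. Fill with biocytin and stain for TH, because many neurons won't be dopaminergic.

If cells detach or you need synaptic activity, replate onto astrocytes during week two.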